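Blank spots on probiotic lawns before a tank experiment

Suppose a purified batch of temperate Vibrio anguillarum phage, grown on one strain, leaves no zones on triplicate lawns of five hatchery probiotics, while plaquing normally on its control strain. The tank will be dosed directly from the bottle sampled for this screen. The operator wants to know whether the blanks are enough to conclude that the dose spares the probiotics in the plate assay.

Assessment: Nothing here points to a fault. Blank spots can mislead when one stock's profile is used to describe the same phage grown on a different strain. In temperate V. anguillarum phages, that change can widen the spot range severalfold, which is why general host-range claims call for stocks from two hosts.

Here, the screened bottle is the one that will supply the tank. No propagation comes between testing and use, so its own profile is the relevant one. A stock from another host would describe material that the probiotics will never meet.

Checks: Confirm that the probiotic lawns are even and well grown, and that the spotted titre is at least as high as the intended working concentration. Look closely for faint, turbid zones. Normal plaquing on the control already shows that the batch is active.

Action: Record the batch number, titre and propagation strain with the scores. With those ordinary checks satisfied, accept that this batch does not detectably inhibit the five probiotics on plates, and use it as planned.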